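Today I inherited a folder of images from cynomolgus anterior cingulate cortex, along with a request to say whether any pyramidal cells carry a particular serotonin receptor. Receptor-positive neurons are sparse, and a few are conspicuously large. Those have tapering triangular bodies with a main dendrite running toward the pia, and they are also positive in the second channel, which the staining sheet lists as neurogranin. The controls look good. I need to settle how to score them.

Would so few large cells support the claim? I'd hesitate if their identity rested on SMI-32, since it also stains some big multipolar neurons, probably interneurons, that could make up a whole double-labeled subset. But my second channel is neurogranin, the very principal-cell marker I would use to settle that doubt, and the shapes agree with it.

So routine colocalization will do. I'll set thresholds from the controls, check that both signals belong to one cell through the stack, and report receptor expression in a subset of pyramidal neurons.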